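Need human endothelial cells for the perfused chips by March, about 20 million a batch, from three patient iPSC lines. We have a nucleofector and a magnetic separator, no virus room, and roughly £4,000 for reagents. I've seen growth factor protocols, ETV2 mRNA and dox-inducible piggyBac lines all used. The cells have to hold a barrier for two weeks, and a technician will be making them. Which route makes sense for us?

I'd use growth factors plus magnetic sorting, which suits a technician, needs no engineering and should fit your budget for the first batches.

- Give 6 to 8 µM CHIR99021 with 25 ng/ml BMP4 for three days, then 200 ng/ml VEGF with 2 µM forskolin for two. Titrate CHIR for each line.
- Sort for CD144, then expand on fibronectin with 50 ng/ml VEGF and 10 µM SB431542 to limit mesenchymal drift.
- Start with two or three T175s per line and freeze by passage two.

Run a two-week dextran leak test on chips before scaling up, with HUVECs alongside. If the barrier fades, try cAMP support or pericytes.

ETV2 mRNA is the fallback for a stubborn line. PiggyBac pays off for years of production, but validating three lines takes months.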